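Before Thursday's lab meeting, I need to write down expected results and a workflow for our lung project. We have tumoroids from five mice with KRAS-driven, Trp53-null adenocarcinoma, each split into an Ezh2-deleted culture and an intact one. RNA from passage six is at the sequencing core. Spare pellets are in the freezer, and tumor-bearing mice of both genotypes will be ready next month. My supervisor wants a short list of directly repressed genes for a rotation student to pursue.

The usual plan would predict derepression of classic Polycomb targets and use Hox genes as the positive control. Its flaw is that it borrows a monolayer response. In this cancer, null tumoroids lose most H3K27me3 peaks but hold on to those at many Hox, Sox and Nkx promoters. A perfectly good knockout would fail that control.

My slide will therefore predict that Hox stays silent in both genotypes and that lung-lineage genes which lose the mark, such as Foxp2, go up. EZH1 may preserve the remaining sites when division is slow, but that is unproven, and the formats differ in medium as well as shape.

First, I will arrange matching monolayers and freshly sorted tumor cells, with cell cycle measurements for all three systems. Each gets its own null versus intact contrast. Signatures that climb on plastic can drop in tumoroids and tumors, so a merged analysis could erase them.

When the reads arrive, I will look at absolute Hox counts before removing low-count genes. A ratio between a few stray reads means nothing, so silent genes will be labeled unexpressed. The spare pellets will establish deletion through loss of EZH2 protein and reduced global H3K27me3.

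Next comes H3K27me3 mapping in the tumoroids. I will take genes with log fold change above 0.5 and FDR below 0.05 in both tumoroids and sorted tumors, then keep those whose peaks disappear or at least halve. This matters because most differentially expressed genes may show no such loss.

The student can then restore EZH2, looking for repression by the wild-type enzyme and none by an inactive mutant. Drug follow-up, including BET inhibitors, belongs in tumoroids and grafts, with matched exposure times for any monolayer comparison. I will label these predictions as specific to Ezh2 deletion, since EZH2 inhibitors and Eed or Suz12 loss may behave differently.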